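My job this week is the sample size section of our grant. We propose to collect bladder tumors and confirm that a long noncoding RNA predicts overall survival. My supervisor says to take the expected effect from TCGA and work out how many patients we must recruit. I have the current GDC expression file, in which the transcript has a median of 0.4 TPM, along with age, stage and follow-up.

Required deaths scale with 1/(ln HR)², so halving the log hazard ratio quadruples recruitment. With a transcript this scarce, processing alone might do that, because standard quantifications can correlate at only around 0.4.

Before calculating anything, I'll name STAR as primary and also fetch legacy RSEM from Xena. In the shared patients, I'll check Spearman correlation, standardize each source's log values and fit identical adjusted Cox models. The grant will show both per-SD hazard ratios, their intervals and the recruitment each implies. Picking whichever gives the cheaper study could leave us underpowered.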